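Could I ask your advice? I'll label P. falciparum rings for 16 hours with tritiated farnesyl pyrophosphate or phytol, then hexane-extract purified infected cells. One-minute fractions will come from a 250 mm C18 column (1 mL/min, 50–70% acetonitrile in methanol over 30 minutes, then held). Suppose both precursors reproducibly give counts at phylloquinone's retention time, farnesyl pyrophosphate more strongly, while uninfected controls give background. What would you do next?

The obvious reading is that infected cells make something that behaves like phylloquinone. Phytol could supply its side chain after phosphorylation, farnesyl pyrophosphate could feed it through geranylgeranyl pyrophosphate, and the blank uninfected controls tie the activity to the parasite. I wouldn't read much into the stronger farnesyl signal, since uptake and specific activity can differ.

What could undo that? The parasite also makes ubiquinone-8, ubiquinone-9 and reportedly menaquinone-4, and farnesyl pyrophosphate would label them. If one landed in the same one-minute fraction, you would give its counts the wrong name.

So how close should they run? Nonaqueous C18 chromatography separates these compounds well by side-chain length and saturation. Menaquinone-4 has the same ring and carbon count as phylloquinone, but its three extra double bonds make it elute distinctly earlier. The ubiquinones have 40- and 45-carbon tails against phylloquinone's 20, and should come later despite their more polar ring. On a 250 mm column I'd expect gaps of roughly several minutes, which one-minute fractions can resolve. Phytol labelling the same position also fits a phytyl compound better than it fits those unsaturated quinones. Including the three standards in your usual calibration run will document the spacing.

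Next I'd move on to structural identification. Collect that fraction from a larger unlabelled preparation and run LC-MS/MS against authentic phylloquinone, looking for the m/z 451 to 187 transition, with uninfected cells and medium processed alongside. Rerunning the radioactive fraction after reduction, to see whether the counts shift with the standard to the hydroquinone, would connect the label to that molecule.

The straightforward reading holds as a working assignment: both precursors feed a product that migrates with phylloquinone, and those three quinones are unlikely to explain it.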